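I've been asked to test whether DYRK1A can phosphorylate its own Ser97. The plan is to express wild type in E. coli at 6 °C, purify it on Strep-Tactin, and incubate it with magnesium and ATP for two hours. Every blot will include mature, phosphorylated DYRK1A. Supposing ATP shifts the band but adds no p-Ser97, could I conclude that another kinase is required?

A failed antibody would be the first objection, but the mature protein on each blot will reveal that.

What bothers me is that I'd be drawing a negative conclusion from material deliberately arrested during its making. If the arrest also prevents an earlier, necessary step, the final reaction will fail even though the protein is normally capable of it.

Ser97 is modified during folding, apparently after tyrosine phosphorylation in the activation loop. My cold culture probably holds back both. In any case, cold-expressed wild type does shift with ATP without gaining p-Ser97. So that outcome wouldn't show a need for a second kinase, and I could waste months hunting one.

I need a preparation that can respond. I'll make Y319E, with Y319D as a reserve, to mimic the loop phosphate. I won't touch Tyr321, where these substitutions cause aggregation. I'll induce with 1 mM IPTG for 24 hours at 6 °C, purify cold without phosphatase, and give 100 µM ATP for two hours at 37 °C. With wild type and no-ATP tubes alongside, I should see p-Ser97 rise only in the mutant given ATP.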